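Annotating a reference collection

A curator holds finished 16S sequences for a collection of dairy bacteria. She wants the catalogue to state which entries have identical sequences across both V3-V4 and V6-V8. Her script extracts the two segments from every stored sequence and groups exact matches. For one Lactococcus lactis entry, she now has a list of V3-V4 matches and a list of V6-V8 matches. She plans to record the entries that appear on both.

Lists like these arise from direct comparison of stored sequences. An entry appears because its letters match those of the query throughout the segment, and no abundance is estimated at any stage.

Combining regions needs more care when they have been amplified separately and a mixture model is fitted to the read counts. There, excess product from one PCR can be explained by adding references predicted to amplify only in that region, and erroneous reads can lend support to near matches. The joint answer may then be more ambiguous than a single-region answer, which makes separate runs worth comparing.

The curator's segments, however, were cut from database records. She has no read counts to fit and nothing that could recruit an extra entry. Her plan is correct. She should take the accession numbers common to both lists and record them as indistinguishable over those segments. This set cannot be larger than the shorter list. It describes the collection's sequences, and does not promise the same resolution from a sequenced cheese sample.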